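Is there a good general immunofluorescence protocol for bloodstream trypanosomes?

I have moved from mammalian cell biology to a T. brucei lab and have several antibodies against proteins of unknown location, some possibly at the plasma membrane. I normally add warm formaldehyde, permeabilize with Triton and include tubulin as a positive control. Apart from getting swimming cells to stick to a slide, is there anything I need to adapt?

Best answer: Warm fixation is the standard way to preserve localization, but in these cells it can make a protein that is present look absent. Bloodstream forms carry a dense coat of variant surface glycoprotein (VSG). Formaldehyde at 37°C probably seals that coat over anything shorter, and Triton leaves the seal intact because it is made of protein. Your tubulin would still stain, giving false reassurance.

The essential change is to cool and wash the living cells, and only then fix them on ice. Avoid room-temperature fixation as well.

1. Before collecting the flask, have a centrifuge at 4°C and two solutions on ice: 6% paraformaldehyde, and pH 7.5 PBS with 40 mM sucrose and 10 mM glucose. The glucose guards against VSG shedding.
2. Immediately mix one volume of culture with five of the cold buffer.
3. Collect the cells at 4°C and rinse away the remaining serum with more cold buffer.
4. Ease the pellet into ice-cold buffer and double the volume with fixative. Allow 10 minutes at 0°C in the resulting 3% solution.
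5. After two washes, preferably cold, let the cells settle on poly-lysine, which solves your sticking problem.
6. Move to room temperature, block for 60 minutes in 5% BSA plus 0.1 M methylamine, and apply your antibodies.

Support for this comes from qualitative images of GPI-PLC and ISG-70 only, so try each new target at both 0°C and 37°C, with and without 0.1% Triton, without altering the microscope settings. An exposed epitope should stain throughout, like VSG. An internal one should require detergent, like tubulin. An external one under the coat should require cold fixation but no detergent, like ISG-70. Include all three controls.

Back up any surface assignment with non-penetrating labelling. Staining after cold fixation does not mean that antibodies can reach the protein on a chilled, living cell.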